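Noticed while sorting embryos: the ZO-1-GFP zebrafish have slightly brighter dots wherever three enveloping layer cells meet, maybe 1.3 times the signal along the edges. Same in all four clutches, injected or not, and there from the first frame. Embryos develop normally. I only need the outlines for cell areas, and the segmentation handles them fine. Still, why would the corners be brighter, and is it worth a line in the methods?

The brighter corners are almost certainly normal, and mostly geometry. Along an edge, the microscope collects light from a junction running away in two directions, whereas at a vertex it collects from three. With identical ZO-1 per unit length, that alone could give up to about 1.5 times the edge signal, so your 1.3 is about what you'd expect.

Two other things may contribute:

1. Tight junction strands turn and run deeper where three cells meet, so there is more junction stacked along the optical axis. This shows particularly in widefield images or sum projections.
2. There may be some real enrichment, since vertices are specialised, load-bearing sites that concentrate several junctional proteins. A ratio this small isn't evidence of that by itself, though.

Seeing it in all four clutches, with or without injection and from the first frame, argues against an injection effect or damage from imaging. With normal development and good segmentation too, there is nothing to fix and no extra control to run.

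It doesn't need a line in the methods, because your areas depend on where the outlines lie, and slightly brighter corners don't move them. Just give the line, imaging settings, projection method and segmentation procedure as usual. If you ever measure junction intensity, leave out a small disc around each vertex, about a micron in radius, and mention that then.

For areas, the curvature of the embryo matters more. Cells tilted by 30 degrees look about 13% smaller in projection, so stick to the flatter central region or correct for the surface.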